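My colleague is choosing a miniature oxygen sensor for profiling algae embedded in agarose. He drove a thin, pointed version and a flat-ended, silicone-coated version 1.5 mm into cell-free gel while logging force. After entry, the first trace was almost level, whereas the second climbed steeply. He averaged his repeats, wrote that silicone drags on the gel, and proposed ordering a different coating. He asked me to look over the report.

Blaming the silicone could buy a new coating that fixes nothing, because the tips differ too. A thin point tends to cut a straight crack at nearly constant force. A flat end can open conical cracks and compress the gel ahead, making the slope tens of times steeper. Friction remains possible, since lubrication can lower peak force severalfold, but these traces cannot separate the causes.

I would have him film both sensors entering gel with DiI, at 2 mg/mL in ethanol, which marks cracks after a lag of seconds. He should sort trials by crack shape before averaging their slopes. He should also compare tip depth with motor travel, because cones leave the tip well short, which would distort his oxygen profiles.

Next, he should record withdrawal. A substantial pull suggests friction or adhesion and would justify trying another coating. Cones with little pull would favor a sharper, thinner tip.

This picture comes mostly from small polyimide shanks, and laboratories disagree, so he needs to confirm it with these sensors before ordering.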